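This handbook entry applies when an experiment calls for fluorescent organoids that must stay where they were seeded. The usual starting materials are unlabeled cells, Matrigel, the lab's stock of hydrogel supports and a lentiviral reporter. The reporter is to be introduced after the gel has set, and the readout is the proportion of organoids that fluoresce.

1. Embed in Matrigel mixed 1:1 at 4 °C with packed 0.5 wt% alginate microgels. This largely removes Matrigel's barrier to lentivirus, which bulk alginate pore sizes would not predict.
2. Seed near the surface, because deep organoids grow poorly, and set at 37 °C for 5–10 minutes.
3. Add vector to the medium. Expect roughly 80–90% positive organoids, versus almost none in pure Matrigel, though individual cells may remain unlabeled.
4. Pilot alongside pure Matrigel, suspension-transduced and vector-free controls, because the evidence covers only one organoid type and reporter.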